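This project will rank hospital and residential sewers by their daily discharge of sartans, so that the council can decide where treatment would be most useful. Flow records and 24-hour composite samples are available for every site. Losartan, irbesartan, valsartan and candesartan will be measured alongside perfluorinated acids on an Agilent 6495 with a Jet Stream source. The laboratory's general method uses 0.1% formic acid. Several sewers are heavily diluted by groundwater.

We will use 1 mM ammonium fluoride as the starting additive in place of formic acid. Although acid seems the natural partner for [M+H]+ detection, fluoride can increase the response of most sartans about tenfold on this source. Keeping the general method could leave dilute, high-flow sewers unquantified and therefore misranked. Perfluorinated acids should change by well under twofold and will share the run in negative mode.

Because the expected gain is not widely verified, we will measure it for each analyte as the ratio of mean areas, fluoride over formic acid. Replicate 2 µL injections at 5–10 ng/mL should keep both responses linear. We will flush between additives and acquire with wide windows. Quantification limits will be set where the weaker transition has a signal-to-noise ratio of 10.

Samples will receive labeled surrogates before extraction. Matrix effects will be calculated as 100 × (spiked extract area − unspiked extract area) / solvent standard area, with a target of 80–120%. Sites will then be ranked by concentration multiplied by daily flow.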